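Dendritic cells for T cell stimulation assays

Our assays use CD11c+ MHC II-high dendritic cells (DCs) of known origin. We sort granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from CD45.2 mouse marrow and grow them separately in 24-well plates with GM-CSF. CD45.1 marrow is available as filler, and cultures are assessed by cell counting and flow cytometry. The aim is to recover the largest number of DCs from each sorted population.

1. Schedule 21 days for GMPs and about seven for MDPs. MDP-derived DCs peak by about day 7, but GMP-derived DCs peak after the second week, apparently because they pass through several intermediate stages. The customary harvest at days 6–9 is one to two weeks early for them.
2. Seed 500–1,000 progenitors with 50,000 CD45.1 filler cells per well, and include replicates for counting. The marker distinguishes donor offspring from filler offspring.
3. Exchange half the medium for fresh GM-CSF medium every three to four days to maintain the culture. Adding more progenitors does not remove the delay, and raising GM-CSF above roughly 10 ng/mL reportedly affects only yield.
4. Count replicates on days 7, 14, 17 and 21. Calculate yield as live cells × donor fraction × DC fraction among donor cells. Use this number to choose the day, because a percentage can climb while cells are being lost. Keep GMP wells that look poor at one week.
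5. Harvest MDP wells around day 7 and GMP wells at their measured peak, or on days 16–21 if you have no counts. Use gentle pipetting alone so that adherent macrophages stay behind.
6. Sort live, CD45.2-positive, CD11c+ MHC II-high cells. This excludes the macrophage-like cells and MHC II-intermediate precursors that donors also produce.
7. Stain for CD32b after confirming that the CD16/32 block does not mask it. Late GMP-derived DCs should be mostly positive and early MDP-derived DCs mostly negative. MDP-derived DCs also express it by day 21, so it cannot establish origin.
8. Record culture age with every assay, since comparing the two peak harvests mixes the effects of age and origin.

These timings come from one laboratory using GM-CSF-conditioned medium, so verify them with step 4. Do not assume they apply with FLT3 ligand, added IL-4 or human cells.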